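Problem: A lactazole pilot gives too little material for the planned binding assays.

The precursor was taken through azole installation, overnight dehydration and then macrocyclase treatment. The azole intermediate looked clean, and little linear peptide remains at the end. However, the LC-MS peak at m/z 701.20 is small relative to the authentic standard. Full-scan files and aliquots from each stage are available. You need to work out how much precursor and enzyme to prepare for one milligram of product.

Likely cause: Most of the precursor has become Dha4-lactazole, which is 18 Da lighter and falls outside the extracted window. Preformed azoles do not restrict the dehydratase to its native sites. Left to finish without macrocyclase, it modifies all five free serines. Scaling up this pilot would mainly buy more of the wrong compound.

What to do:

1. Confirm from the notebook when the macrocyclase went in. Addition after complete dehydration predicts −18 Da. Addition together with the dehydratase, after azole formation, predicts +18 Da because one normally modified serine remains.

2. Measure the aliquot taken just before cyclization. After allowing 20.026 Da per azole, look for a further loss of about 90 Da. The native pattern accounts for only 72 Da.

3. Work out the product as modified precursor minus leader amide minus 18.011 Da, using neutral masses.

4. Reprocess the files at m/z 692.20, 701.20 and 710.21, with windows near 0.1 m/z. Include the leader amide and ±100 m/z around the 4+ precursor. Plenty of leader and a strong 692.20 peak indicate that cyclization worked. Use MS/MS to locate the extra water loss.

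5. Run a new pilot with nothing held back. Combine precursor with 1–2 µM of every enzyme, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, and leave it overnight at 25 °C. This is the change that matters most, and it should leave only traces of the light and heavy forms.

6. Verify retention time and fragmentation against the standard, then quantify native product with a calibration curve.

7. Divide one milligram by the amount recovered from the new pilot after purification, and scale the volume by that factor at unchanged concentrations.

Limits: Competition between dehydration and ring closure is an inferred explanation. Simplified precursors can mature well in two stages, so compare all three schedules if yours is engineered.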